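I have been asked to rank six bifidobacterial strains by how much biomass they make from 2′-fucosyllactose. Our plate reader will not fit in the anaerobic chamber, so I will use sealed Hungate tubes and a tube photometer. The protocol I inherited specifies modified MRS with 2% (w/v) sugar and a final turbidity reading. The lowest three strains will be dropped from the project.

Before I drop anything, I need to know whether 2% shows these strains at their best. Final biomass can peak and then fall as this sugar increases, so a strain could lose nearly half its yield at the prescribed dose. Using tubes does not remove that risk, and matching replicates would not reveal it.

I will give each strain and a known utilizer 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, keeping inoculum and medium strength fixed. I need biological triplicates, plus lactose and no-sugar tubes. I will take readings throughout about 72 hours, since an early plateau may give way to more growth, and dilute samples that exceed the photometer's linear range.

Then I will plot blank-corrected final OD against concentration and calculate each shortfall as 1 − (OD at 2% / peak OD). After confirming the peaks in a fresh run, I will report both readings with their concentrations and flag any changes in rank.

Evidence for the decline is narrow and its cause is unknown, so my own curves must decide which strains stay.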